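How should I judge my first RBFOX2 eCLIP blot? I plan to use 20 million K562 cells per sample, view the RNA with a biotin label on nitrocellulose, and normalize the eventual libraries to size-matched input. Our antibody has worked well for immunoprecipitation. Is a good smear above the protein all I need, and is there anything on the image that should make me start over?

You need a second lane to interpret that smear. K562 immunoprecipitates give signal on some nitrocellulose without any irradiation, so seeing label doesn't establish that all of it is crosslinked. On such a membrane, expect around one part without UV for every ten with it.

Take another 20 million cells and skip the UV. Immunoprecipitate both samples, ligate 500 pmol of pCp-biotin to each where you would normally add the RNA adapter, and run them together. Transfer to the product you will use for libraries, develop by chemiluminescence, and compare the area you intend to cut.

Don't start over merely because the extra lane is visible. Once normalized to size-matched input, peak enrichments generally come out much the same on membranes with more or less of this background.

Above roughly one part in five, which is only an informal guide, prepare libraries on a lower-background membrane too. Look for enrichments and significant peaks that agree about as well as same-membrane replicates. With a weak control next to a strong RBFOX2 smear, carry on to sequencing.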